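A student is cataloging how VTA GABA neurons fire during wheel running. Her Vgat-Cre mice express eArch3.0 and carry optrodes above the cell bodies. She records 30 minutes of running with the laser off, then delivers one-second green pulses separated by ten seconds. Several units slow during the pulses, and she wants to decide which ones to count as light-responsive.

**When would her opsin be a poor choice?** Under minutes of continuous light, eArch3.0 inhibition of these neurons can weaken within a minute, so eNpHR3.0 is preferred. Findings are sparse and inconsistent across labs, so check any long exposure by recording throughout it.

**Does that concern apply here?** It does not. Her pulses last one second, and running is recorded without light, so Arch is suitable.

**How should she classify the units?** She should shuffle light-on and light-off bins as usual, accepting units whose firing decrease exceeds 95% of the shuffled differences.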